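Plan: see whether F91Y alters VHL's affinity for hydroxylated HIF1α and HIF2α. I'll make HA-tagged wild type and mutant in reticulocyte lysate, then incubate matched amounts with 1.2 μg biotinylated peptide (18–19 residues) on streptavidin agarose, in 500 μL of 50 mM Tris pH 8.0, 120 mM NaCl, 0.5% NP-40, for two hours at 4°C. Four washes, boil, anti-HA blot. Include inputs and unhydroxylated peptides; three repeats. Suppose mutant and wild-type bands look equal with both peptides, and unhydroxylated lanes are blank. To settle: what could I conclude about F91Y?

The blank lanes would show that binding requires hydroxylation. Whether equal bands mean equal affinity depends on how much bait is present. At roughly 2.3 kDa, 1.2 μg of peptide is about 0.5 nmol, or 1 μM in 500 μL. That far exceeds the VHL made in lysate and is well above the expected dissociation constant, roughly tens of nanomolar.

As an illustration, a Kd of 30 nM gives about 97% capture, while fivefold weaker binding still gives about 87%. A blot would not separate those. Washing might expose a much faster off-rate, but cold buffer and rebinding on densely loaded beads work against that.

To compare affinities, I should titrate peptide down a hundredfold to a thousandfold, until wild-type capture is clearly partial, or measure binding of purified VHL–elongin B/C by surface plasmon resonance.

From the present design, I could conclude only that F91Y retains hydroxylation-dependent binding to both peptides. A severalfold change in affinity for either would remain entirely possible.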